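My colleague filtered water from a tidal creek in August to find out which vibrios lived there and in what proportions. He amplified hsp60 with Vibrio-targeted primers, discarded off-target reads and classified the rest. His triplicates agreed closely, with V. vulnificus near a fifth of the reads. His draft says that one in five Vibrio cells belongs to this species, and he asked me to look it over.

I replied that the truth could be nearer one in ten. V. vulnificus and V. cholerae tend to take more than their share of reads, possibly through primer affinity and their two hsp60 copies, one per chromosome. Triplicates all share that distortion.

This expectation rests on limited evidence, so he should write "probably overestimated" until he has calibrated. That means taking equal counted numbers of his main species through extraction and sequencing, dividing each creek share by that species' ratio of read share to cell share, and renormalizing. The same calculation should recover known uneven mixtures.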